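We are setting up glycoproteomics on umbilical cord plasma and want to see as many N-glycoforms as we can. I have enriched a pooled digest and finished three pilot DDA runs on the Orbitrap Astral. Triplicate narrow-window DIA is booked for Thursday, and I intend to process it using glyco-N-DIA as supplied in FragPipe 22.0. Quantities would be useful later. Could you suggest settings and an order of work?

Narrow-window DIA spectra arise as the instrument steps through small slices of the precursor range, fragmenting whatever each contains, while MS1 scans record the intact ions. Most identifiable glycopeptide spectra are therefore clean enough to search individually once MS1 provides mass and charge.

That matters because your intended workflow writes only glycans with UniMod identifiers to its library. Be prepared for almost half of your identifications to disappear there. Additional pilots and longer glycan lists cannot get around the restriction.

On Thursday, cover the range where your pilot identifications fall, probably around m/z 955–1655. Use 3 Th windows, 4 ms injections and 30% normalized collision energy. Widening the windows mixes more spectra, and raising the energy depletes precursor-specific Y ions.

Then make a direct Byonic search your main analysis. Have it compute up to two precursors per scan from MS1, with tolerances of 10 ppm on precursors and 20 ppm on fragments. Apply a 1% false discovery rate to each run and retain repeatedly detected hits. Do not count on MSFragger treating the scans as DDA, which recovers almost nothing, or on DIA-Umpire, which is roughly fourfold shallower.

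Before quantifying, export the DDA library and reduce it and the accepted identifications to distinct peptide-glycan pairs. Retention is exported pairs divided by identified pairs. Calculate it in total and by composition, then check wholly missing compositions against the builder's UniMod table. You could extend that table or try a builder accepting any modification mass. As neither remedy has been validated, repeat the audit and look for the restored glycans among your final quantities. Failing that, report direct-search coverage and say that only a subset was quantified.

Lastly, examine Y ions and monoisotopic assignments for key hits, since Byonic's error control applies to peptides. An isotope error can swap one sialic acid for two fucoses, and oxidation can make fucose resemble hexose. Evidence for this ranking is limited, and direct searching misses some library hits, so check the overlap in your pool.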